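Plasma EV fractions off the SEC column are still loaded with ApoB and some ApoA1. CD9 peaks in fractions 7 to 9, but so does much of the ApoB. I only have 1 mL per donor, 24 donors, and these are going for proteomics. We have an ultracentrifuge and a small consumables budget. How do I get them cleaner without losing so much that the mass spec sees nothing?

Add one ultracentrifuge spin after SEC, since ApoB particles overlap EVs in size but mostly pellet poorly.

1. Pool fractions 7 to 9, dilute in PBS, and spin at 100,000 to 120,000 g for two hours at 4 °C in a small tube.
2. Aspirate from the top, leaving about 20 µL over the invisible pellet. Skip further washes, which cost yield.
3. Lyse in that tube with SDS, digest by SP3 in low-binding plastic, and acquire by DIA.

Pilot this on 1 mL aliquots of pooled plasma, comparing CD9 recovery, ApoB and protein identifications against SEC alone. If ApoB still dominates, try an iodixanol density step before SEC, accepting lower recovery. Some ApoA1 and ApoB will remain either way, so judge success by EV proteins detected.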